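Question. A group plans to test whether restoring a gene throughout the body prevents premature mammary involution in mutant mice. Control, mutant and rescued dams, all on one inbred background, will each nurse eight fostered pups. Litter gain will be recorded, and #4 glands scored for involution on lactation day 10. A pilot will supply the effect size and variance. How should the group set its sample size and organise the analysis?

Model answer. Background differences often confound rescue experiments, but these groups share one inbred strain.

The difficulty is that the calculation rests on one unit chosen to represent a set. Where members of a set can respond differently, an effect size belongs only to the member measured. If that member is spared, the estimate approaches zero, and no amount of replication reveals what happened in the rest.

Here the pilot measures #4, although all five pairs feed the litter. It could suggest that enormous groups are needed, or that there is no involution to prevent. Normal #4 glands in rescued dams could also be taken for success while other glands still regress.

Mouse thoracic #3 glands can involute prematurely despite normal markers in the same dam's #4 glands. The cause is unknown and the evidence is too thin to assume that #3 is always the susceptible pair, so replacing one position with the other would be unsound.

The group should specify both #3 and #4 as primary samples, beginning with the pilot. It should measure alveolar abundance, pSTAT3, pSTAT5 and cleaved caspase-3 at each, estimate variance separately, and choose enough dams to detect a meaningful change at either, allowing for the two comparisons. The dam is the replicate, so two glands do not double the sample size. Groups should be compared within each position, without averaging positions. Any claim of a regional effect requires testing whether the within-dam difference between #3 and #4 depends on genotype.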